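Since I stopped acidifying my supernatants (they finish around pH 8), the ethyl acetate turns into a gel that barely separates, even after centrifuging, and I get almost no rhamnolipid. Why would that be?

Dropping the acid is almost certainly the cause. Rhamnolipids have a pKa around 5.5, so at pH 8 they are charged and act as good emulsifiers. Together with protein and polysaccharide at the interface, they trap the ethyl acetate as a gel.

For the next batch:

- Remove the cells first, then bring the supernatant to pH 3 with HCl. Measure the pH, because spent medium can be well buffered. Correct any overshoot with NaOH, since too much acid can also trap product in a layer between the phases.
- Extract three times with an equal volume of ethyl acetate, inverting gently. Keep any acid precipitate or interphase in the extraction, since it can hold product.
- Pool the organic layers, dry over sodium sulfate and evaporate at about 40 °C.

If you still have the gels and aqueous layers, your product is probably in them. Recombine, adjust to pH 3, mix and spin again in solvent-compatible tubes.

To confirm, extract two portions of one supernatant, one acidified and one untreated. If the acidified one still gels, compare pH 2, 3, 4 and 5 for yield and a clean boundary, as the best value may vary with strain and medium. Peptide-rich media can gel regardless, so add NaCl to about 10% w/v and centrifuge. Failing that, chill acidified supernatant overnight at 4 °C, pellet the precipitate and extract that instead. If it separates cleanly but yields little, check the culture's production by TLC.

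If you stopped acidifying to protect something downstream, C18 solid-phase extraction with methanol elution avoids both the strong acid and the emulsion.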